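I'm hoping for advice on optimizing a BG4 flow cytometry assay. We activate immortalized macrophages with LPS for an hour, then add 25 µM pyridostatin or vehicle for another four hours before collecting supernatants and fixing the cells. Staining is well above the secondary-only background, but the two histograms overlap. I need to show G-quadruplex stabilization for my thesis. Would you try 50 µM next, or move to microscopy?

Your cells meet LPS before they ever see pyridostatin. In macrophages, that order can prevent the ligand from raising BG4 signal at all. Simultaneous addition can do the same while still suppressing cytokines. Because both of your samples contain LPS, the overlap cannot tell you whether the compound works.

Neither proposed change addresses this. The loss affects microscopy as well as cytometry, and doses above roughly 25 µM can become toxic with LPS even when the ligand alone is well tolerated. What you are missing is an unstimulated pair.

First, verify that your cells remain viable at 25 µM with LPS, and reduce the dose throughout the project if they do not.

Second, give resting cells that dose or vehicle for four hours. This pair is your test of stabilization. If you have enough cells, carry your two existing conditions alongside it.

Third, stain everything in one batch and measure BG4 intensity per nucleus at fixed settings. Imaging is convenient here because it lets you exclude cytoplasmic signal.

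Fourth, calculate the ligand-only mean divided by the vehicle mean, separately for three independent experiments. You are looking for a ratio that stays above one.

Fifth, read the activated pair in light of that result. A rise confined to resting cells means that the compound is active and LPS prevents the increase. If neither pair responds, troubleshoot the stock and the stain. This check matters because the interaction has a narrow evidence base and no settled mechanism.

Finally, should your thesis require raised signal in activated cells, reverse the order. Pretreat with pyridostatin or vehicle for four hours, add LPS, and collect new cytokine data on the same timetable.

A positive resting-cell result establishes stabilization at your dose. Whether quadruplexes account for anything in your supernatants remains a separate question.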